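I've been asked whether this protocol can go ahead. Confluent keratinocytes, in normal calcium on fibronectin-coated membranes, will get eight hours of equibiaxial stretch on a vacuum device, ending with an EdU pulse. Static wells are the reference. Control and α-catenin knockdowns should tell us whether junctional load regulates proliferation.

We're aiming at one structure with a stimulus that hits two. Whenever the unintended target pushes the readout the other way, the intended effect can disappear, and removing its source may reveal little.

Our second target is the matrix adhesions. In squamous carcinoma sheets, even with hardly any visible focal adhesions, stretch can activate growth-promoting focal adhesion kinase (FAK), probably offsetting inhibition from junctions. If keratinocytes do likewise, I'd have no effect for the knockdown to abolish, and would dismiss α-catenin unfairly. Reports are mixed, and our cells and device differ, so I need to check.

I'll send it back with both knockdowns moved under FAK inhibition, plus vehicle and inhibitor-only groups, each stretched and static. We'll start with 10 µM PF-573228, present from two hours before stretch until fixation. Spare wells get basal phospho-FAK Tyr925 staining, to see whether stretch raises it and to find the lowest dose that prevents the rise while leaving cells attached and cycling.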